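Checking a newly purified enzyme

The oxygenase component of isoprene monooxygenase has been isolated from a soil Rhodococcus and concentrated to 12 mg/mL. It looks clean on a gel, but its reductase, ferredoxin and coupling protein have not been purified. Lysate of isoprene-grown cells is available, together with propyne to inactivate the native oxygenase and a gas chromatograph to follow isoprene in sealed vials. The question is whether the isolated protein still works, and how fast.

Begin with 0.1 mg of oxygenase per mg of lysate protein, and titrate around that dose. A generous addition can make good enzyme appear dead, and even two and a half times this amount may fail. Surplus oxygenase probably ties up scarce partners, leaving fewer complete complexes. That explanation is unproven and the ratio rests on little evidence, so each batch needs its own series.

1. Treat lysate for 15 minutes with 1% headspace propyne, 5 mM NADH and 5 mM DTT at pH 7, then exchange the headspace.
2. Prepare 1 mL assays containing 3.3 mg of lysate protein and 0, 0.08, 0.17, 0.33 or 0.66 mg of oxygenase.
3. Include a buffer blank and mock-treated lysate, with and without the highest dose, to expose inhibition.
4. Add 200 ppmv isoprene, equilibrate at 30 °C and start with NADH. Sample every 3 minutes for 15 minutes.

Where the rate rises proportionally with dose, apparent specific activity is (rescued rate − inhibited rate) / mg added. If nothing restores activity, try less enzyme before checking iron content and the γ subunit.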